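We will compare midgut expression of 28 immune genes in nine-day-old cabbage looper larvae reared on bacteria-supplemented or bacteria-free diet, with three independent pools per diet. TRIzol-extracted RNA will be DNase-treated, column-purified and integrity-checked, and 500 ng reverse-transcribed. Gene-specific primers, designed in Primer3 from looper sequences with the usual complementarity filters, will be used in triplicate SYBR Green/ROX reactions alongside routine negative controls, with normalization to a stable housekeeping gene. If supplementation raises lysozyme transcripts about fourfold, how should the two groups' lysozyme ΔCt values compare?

I start with what SYBR Green qPCR relies on: clean, intact template, one dominant product per reaction, and roughly a doubling each cycle. Caterpillar midgut brings digestive enzymes and food residues, but TRIzol, column purification and the integrity check should leave RNA that behaves like that from any other tissue.

Could primer dimers or off-target products distort the signal, given that the dye reports any double-stranded DNA? To shrink a fourfold change to twofold, a shared background would have to be equivalent to about twice the control lysozyme signal. That seems unlikely with filtered, species-specific primers and a transcript that should be readily detectable from this much RNA. Dimers mostly matter at late cycles and would usually appear in the negative controls, while a melt curve would flag most competing products.

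I also wonder whether RNA from ingested bacteria could take up part of the 500 ng in one group. It should be a small share beside the midgut's own RNA, and it would dilute lysozyme and the housekeeping transcript equally, so it cancels in ΔCt.

Taking ΔCt as lysozyme Ct minus housekeeping Ct, I expect the supplemented group's value to be about two cycles lower than the bacteria-free group's. That is a ΔΔCt of about −2, corresponding to a fourfold increase. At 90% amplification efficiency the gap would be about 2.2 cycles, leaving the reading essentially unchanged.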